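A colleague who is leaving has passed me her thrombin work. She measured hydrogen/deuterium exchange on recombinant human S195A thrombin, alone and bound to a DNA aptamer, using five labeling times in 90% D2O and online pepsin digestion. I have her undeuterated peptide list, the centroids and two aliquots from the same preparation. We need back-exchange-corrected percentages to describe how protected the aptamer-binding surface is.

The missing piece is a fully deuterated sample, so I should consider whether this protein will survive its preparation. An active protease can cut itself while unfolding, even in strong guanidine, and lose peptides containing its target residues. In that case I would make one control with inhibitor and another without, since a covalent inhibitor can obscure the catalytic peptide.

But this is S195A. Serine 195 is thrombin's nucleophile, and replacing it with alanine leaves the protein catalytically dead for this purpose. An inhibitor would have nothing to prevent, so the ordinary control is the right one.

1. I'll dilute an aliquot directly into near-neutral deuterated buffer with reductant and 6 M deuterated guanidine. The final deuterium fraction must be 90%, as in her labeling reactions. The reductant opens the disulfides and helps the chain unfold.
2. I'll leave it for about three hours at 25 °C.
3. I'll quench it cold at pH 2.5, matching her final quench composition, and use her pepsin column, gradient and timing. The control has to lose label in the same way her samples did.
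4. I'll match the peptides to her list and inspect their isotope envelopes as usual, watching for overlaps or a lighter population that could mean incomplete exchange or carryover.
5. For every peptide and time, I'll compute 100 × (m − m0)/(mFD − m0). Here m is her labeled centroid, m0 is her undeuterated centroid, and mFD comes from my new sample.

The same control serves the free and aptamer-bound states because the protein and workup are identical. If a weak peptide gives no reliable maximum, I'll list its uptake as uncorrected and still compare the two states. I can make the sample tomorrow morning and run it after lunch.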